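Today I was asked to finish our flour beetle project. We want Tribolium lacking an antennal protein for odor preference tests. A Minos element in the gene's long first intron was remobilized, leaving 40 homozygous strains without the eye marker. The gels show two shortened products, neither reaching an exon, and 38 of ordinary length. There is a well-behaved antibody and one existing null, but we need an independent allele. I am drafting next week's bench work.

My first instinct was to pursue the two deletions, but that would abandon 38 strains whose protein nobody has measured. Minos can depart entirely and leave the exons whole in a line that nevertheless lacks protein. With just one fruit fly allele as evidence, I can't predict a yield in beetles. I'll find out by staining antennae from all 40.

Each run gets normal beetles and the null, which must show no specific labeling. I'll keep pixels unsaturated, subtract each image's background from the antennal mean, and score strains as (strain − null)/(normal − null). Those falling below normal beetle-to-beetle variation on repeat runs advance.

Next come crosses to the null, with staining and odor preference judged against the appropriate heterozygotes, and cDNA rescue for strains that don't complement. Only then will I sequence the locus end to end, long intron included, beside the parent and an excision strain that stains and behaves normally.

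An innocent-looking noncoding change won't make me drop a confirmed allele. I'll check its conservation in related beetles, remembering that a hidden rearrangement remains possible.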